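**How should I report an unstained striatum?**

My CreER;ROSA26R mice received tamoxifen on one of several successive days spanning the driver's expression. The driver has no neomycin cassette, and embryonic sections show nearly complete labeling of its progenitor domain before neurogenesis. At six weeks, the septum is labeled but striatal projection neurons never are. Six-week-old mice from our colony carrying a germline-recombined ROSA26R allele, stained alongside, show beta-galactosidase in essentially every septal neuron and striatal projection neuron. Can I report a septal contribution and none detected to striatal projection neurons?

Yes, you can write that from the mice you have.

An empty region misleads when the progenitors failed to recombine or their descendants fail to express the reporter. Recombination is the first concern, as good drivers give ROSA26R labeling in most adult forebrain neurons. The second concern comes from qualitative indications that it misses certain neurons in Fgf8-CreER and Fgf17-CreER lineages, even near term, through an unknown cause. That would ordinarily justify backing an absence claim with Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which marks neurons while missing progenitors.

Your germline-recombined animals already answer that concern. They show that the recombined allele is detectable in the very neurons you are scoring, at the same age and with your staining. You do not need a second reporter, so finish in the usual way:

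1. Present the progenitor labeling and pulse series. With each dose acting roughly 12 to 48 hours later, they document that recombination was timely and efficient.

2. Show experimental and germline-recombined sections at corresponding levels. ROSA26R coverage varies between labs, so check that the control panels include the levels you scored.

3. If you want septal subtypes, co-stain your six-week sections. The fraction of reporter-positive cells carrying a marker describes what the lineage makes. The fraction of marker-positive cells carrying the reporter describes its labeled share of that subtype. The highest such shares give an approximate floor for recombination efficiency.

4. Should any label appear somewhere odd, examine animals given no tamoxifen and locate Cre transcripts by in situ hybridization.

5. State that the lineage contributes to the septum and that no contribution to striatal projection neurons was detected with this driver, these pulses and ROSA26R.

Keep the claim to the cells and age you validated. Striatal cholinergic interneurons, for example, would need their own check.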